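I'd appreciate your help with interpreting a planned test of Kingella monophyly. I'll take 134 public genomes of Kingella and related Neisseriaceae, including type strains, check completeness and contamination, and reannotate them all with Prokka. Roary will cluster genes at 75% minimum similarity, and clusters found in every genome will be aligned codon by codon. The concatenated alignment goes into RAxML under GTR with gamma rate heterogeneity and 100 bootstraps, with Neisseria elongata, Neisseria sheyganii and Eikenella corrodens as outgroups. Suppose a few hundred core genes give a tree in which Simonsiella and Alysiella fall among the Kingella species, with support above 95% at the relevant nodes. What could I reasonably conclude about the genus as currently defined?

Roary was built for closely related isolates, usually of one species, and relies on orthologues being similar enough to cluster together. Your genomes span several genera, so even at 75% it will split faster-evolving families and drop them from the core. That makes your core size a poor estimate of shared gene content. The tree, however, needs only that the retained genes be orthologous and informative. A few hundred conserved genes should supply roughly a few hundred thousand sites, with plenty of variation. To create the nesting, the cutoff would have to favour genes that consistently support the same wrong grouping. That is unlikely, since every genome contributes the same loci and RAxML uses their substitutions rather than their presence or absence.

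Recombination also deserves thought, because many Neisseriaceae are naturally competent and concatenation can give high bootstraps despite conflicting gene histories. Exchange is concentrated among close relatives, though, and transfers between genera would have to dominate the signal across many conserved genes. That is more plausible for an individual short branch than for the overall intermixing, and gene concordance factors would show which nodes are less secure.

You could reasonably conclude that Kingella as currently defined is not monophyletic: the smallest clade containing all its species also contains Simonsiella and Alysiella. That supports taxonomic revision, with the name staying with the lineage containing the type species, K. kingae. Choosing between splitting Kingella and merging the genera would take further evidence, such as average amino acid identity and phenotype.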